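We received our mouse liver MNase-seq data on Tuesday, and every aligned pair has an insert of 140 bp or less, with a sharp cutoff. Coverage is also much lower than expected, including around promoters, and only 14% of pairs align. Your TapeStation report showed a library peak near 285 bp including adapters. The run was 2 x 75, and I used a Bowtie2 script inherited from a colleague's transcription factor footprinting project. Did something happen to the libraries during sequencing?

Your libraries are very likely fine. That sharp cutoff suggests the footprinting script caps inserts at 140 bp. A 285 bp library minus roughly 120 to 135 bp of adapters leaves 150 to 165 bp, so the cap would reject most nucleosomal pairs, explaining the poor alignment and coverage.

1. Look for -X 140 or --maxins 140, plus any downstream size filter.
2. Realign a million pairs from the original FASTQs, adapter-trimmed, using -I 0 -X 1000. Expect well over 80% alignment and a peak near 150 bp.
3. If so, rerun everything, selecting about 130 to 180 bp afterward for nucleosome maps. Remove any Tn5 offsets in the script too.

If alignment stays low, check the reference genome and mate pairing, then BLAST some unaligned reads for contamination.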